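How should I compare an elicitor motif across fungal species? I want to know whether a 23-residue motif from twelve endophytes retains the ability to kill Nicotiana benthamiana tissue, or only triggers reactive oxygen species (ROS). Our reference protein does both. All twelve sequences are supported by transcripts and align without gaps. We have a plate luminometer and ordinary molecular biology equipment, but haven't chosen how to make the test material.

Faulty gene models are the usual objection to such surveys, but your transcript support deals with that.

Think instead about what it means to compare excerpts of proteins. Any activity lost in making the excerpt will look like activity lost in evolution. Short isolated sequences can lose one function and keep another, with instability and altered folding as plausible but unconfirmed reasons.

Here that could produce an appealing story in which endophyte motifs alert the plant without harming it, even if all twelve can kill. Within one fungal elicitor family, precisely that ROS-without-death pattern can come from a free synthetic peptide whose sequence is lethal at 1 µM on a His-tagged maltose-binding protein (MBP) carrier.

So split the job. Buy peptides for the luminometer, testing at 1 µM and repeating negatives at 10 µM. For killing, make all twelve motifs and the reference motif as nickel-purified His-MBP fusions with matching boundaries. Infiltrate equal molarities, well above the reference protein's half-maximal dose, with carrier alone and the full-length reference fusion on each leaf. Describe a variant as nonlethal at that dose only if its insert is intact and it repeatedly behaves like the carrier while the fused reference motif kills.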